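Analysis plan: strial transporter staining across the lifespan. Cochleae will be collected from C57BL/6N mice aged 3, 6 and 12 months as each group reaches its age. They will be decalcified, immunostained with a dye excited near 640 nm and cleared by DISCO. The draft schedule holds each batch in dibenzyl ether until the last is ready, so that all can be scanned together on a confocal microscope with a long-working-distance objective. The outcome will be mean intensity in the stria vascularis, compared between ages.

We will drop the single final session, because it ties age to storage time. The youngest group would wait about nine months and the oldest hardly at all. Beyond one to two weeks in dibenzyl ether, nearly all immunostained cochleae from pigmented mice show nonspecific strial fluorescence, chiefly at far-red and near-infrared wavelengths and sometimes stronger than the real stain. We could therefore report a loss of transporter with age where none exists. Our bet is that the long soak in the solvent is to blame. The fluorescence is in the specimen, so a confocal will collect it just as a light-sheet would.

**Preparation.** Each batch will be cleared in ethyl cinnamate, which gives more dependable labelling and higher signal-to-background in exchange for somewhat lower transparency. Stained cochleae will pass through 20, 40, 60, 80 and 100% ethanol at room temperature, for one hour per step. They will spend a night in fresh absolute ethanol and at least one more in ethyl cinnamate.

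**Timing.** Signal and background can remain stable in this medium for up to several weeks, which does not cover a nine-month collection. We will reserve a session for each age before staining, and use the same interval after clearing and the same acquisition settings throughout.

**Controls.** Every batch will include cochleae processed without primary antibody. These will be scanned on the first day and again with their batch, with settings unchanged. An increase in their strial intensity will be classed as nonspecific, and that batch will be withheld from the comparison until the problem is resolved.

**Fallback.** If a pilot shows that we need greater transparency, all ages will be cleared by DISCO and scanned within seven days.

The age comparison will use only batches imaged on these matched schedules, and none will be held back for a joint session.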